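Dear student,

An effect can come and go while an experiment is still running, leaving little for a late measurement to find. Botanists see this with rapamycin, which can restrain roots on agar for only a day or two, possibly because it comes out of solution. Measure after six days, and a sensitive plant looks fairly resistant.

Zebrafish researchers can miss their moment too. After a day-long injury to sensory cells, they add a marker of DNA replication and may find no extra signal, despite good regeneration. The replication has probably already happened. Both methods look beyond the period of action, which brings me to your plan.

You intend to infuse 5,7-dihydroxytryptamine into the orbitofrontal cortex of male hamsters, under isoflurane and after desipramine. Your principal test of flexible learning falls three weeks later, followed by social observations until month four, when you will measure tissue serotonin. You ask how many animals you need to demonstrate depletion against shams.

Your calculation depends on a difference surviving a long wait, and replication cannot rescue one that repair has erased. Your learning test falls within the equivalent of the root's slow days, while your assay may arrive as belatedly as the fish's marker. You could use many hamsters and still declare a good lesion ineffective.

Rat orbitofrontal serotonin can recover entirely by about three months from an 80% loss at three weeks, though medial prefrontal serotonin does so only in part. I suspect recovery in hamsters, but you must pilot its timing. Then base your numbers on a separate cohort, infused identically and collected with its own shams at three weeks. Use 16 × (SD/difference)² + 1 per group for 80% power at the two-sided 5% level. If the deficit is twice the SD, that means five each, before attrition.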